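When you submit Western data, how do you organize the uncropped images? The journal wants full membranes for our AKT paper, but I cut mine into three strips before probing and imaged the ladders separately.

Cut membranes are usually acceptable if you show each strip in full, edges included. I'd make one PDF with a page per figure panel, arranging the three strips in their original order with clear gaps. Label the lanes, antibodies and marker sizes, and box the regions used in the figure.

Put each ladder image beside its strip at the same scale, aligned by the membrane edges, and identify any overlays or reprobing, especially for phospho and total AKT. Keep the unadjusted files ready to upload.

The legend can say, "Membranes were cut into three strips before antibody incubation. Each strip is shown uncropped, and markers were imaged separately." Tell the editor too. If they insist on an intact membrane, offer a full-length blot of leftover lysate for each antibody.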